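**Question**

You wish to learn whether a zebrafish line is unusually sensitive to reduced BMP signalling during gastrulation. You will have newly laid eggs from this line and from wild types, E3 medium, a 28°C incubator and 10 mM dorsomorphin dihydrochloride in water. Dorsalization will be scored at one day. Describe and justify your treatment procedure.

**Model answer**

Sensitivity is being measured in specimens that come encased. A casing can limit exposure, so susceptibility is underestimated. Similarly, faint gene expression can escape detection in whole mouse embryos yet appear in sections, possibly because staining probes enter dense tissue poorly.

Here the casing is the chorion. If both lines barely responded, a real difference could be missed.

I would dechorionate before dosing, because this salt's effect is reported to be greatly reduced in intact embryos, probably through restricted access. At 3 hours, I would treat all groups with 0.5 mg/mL pronase until the first chorions collapsed, then wash three times. At sphere to dome, thirty embryos per thinly agarose-coated dish would receive 5 mL of E3 with 5 μL of stock, giving 10 μM, alongside dechorionated water controls for each line.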